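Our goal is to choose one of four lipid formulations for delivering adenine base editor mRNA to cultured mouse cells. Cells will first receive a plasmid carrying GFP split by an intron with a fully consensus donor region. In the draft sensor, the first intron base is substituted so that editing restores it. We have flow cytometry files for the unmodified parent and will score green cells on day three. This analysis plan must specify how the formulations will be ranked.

A transfected reporter with consensus donor flanks stays substantially fluorescent when only one of the first two intron bases is changed. The draft sensor would therefore be green without editor, leaving little room to distinguish formulations.

**Sensor selection.** We will substitute both donor bases, choosing variants in which adenine editing repairs one. The product can remain noncanonical, because a single defect is tolerated.

**Qualification.** Several candidates and their cloned edited products will be transfected without editor, alongside the parent and with a transfection marker. Ranking will begin only once a pair shows a background-level off state and a strong on state. This check matters because the rule rests on one intron in two cell lines. Nickase alone must give no signal.

**Primary outcome.** Using identical gates, we will divide the percentage positive for each formulation by the percentage positive for the cloned on state, and rank these ratios. Intensity will also be reported, since percentages can saturate.

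**Verification.** We will sequence edited reporters, then clone and test bystander products, because neighboring exon edits can abolish fluorescence.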